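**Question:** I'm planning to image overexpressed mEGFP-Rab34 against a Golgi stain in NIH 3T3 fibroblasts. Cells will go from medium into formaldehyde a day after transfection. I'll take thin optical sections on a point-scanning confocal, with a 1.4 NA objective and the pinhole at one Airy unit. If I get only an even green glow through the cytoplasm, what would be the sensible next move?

**Best answer:** People usually blame out-of-focus light, but your optical sectioning already rejects most of it.

Notice that the label will shine equally whether its carrier is docked or drifting, and that your preparation keeps both kinds. Where drifting molecules greatly outnumber docked ones, they fill the focal plane itself and flatten the contrast. Once fixed, they're there for good.

An even glow could thus be spare Rab34 surrounding a real Golgi pool, and it could send you into weeks of needless cloning. The precedent is overexpressed Rab12 in HeLa cells, whose cytosolic pool can keep its Golgi pool out of sight no matter which terminus is tagged. Other labs' experience is mixed, and your Rab and cell line both differ, so this is a possibility to check.

On your next coverslips, let the cytosol out before adding formaldehyde. Rinse twice with chilled buffer (20 mM HEPES pH 7.2, 110 mM potassium acetate, 2 mM magnesium acetate), and incubate on ice for 5 minutes in buffer plus 40 µg/mL digitonin. Rinse, switch to fivefold buffer for 5 minutes, rinse in the original buffer, and fix.

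Treat cells expressing mEGFP alone the same way. If their cytoplasm stays green, increase the digitonin or the time, and back off if the Golgi deforms. Once that control clears, compare extracted and directly fixed Rab34 cells for signal that follows the Golgi stain.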